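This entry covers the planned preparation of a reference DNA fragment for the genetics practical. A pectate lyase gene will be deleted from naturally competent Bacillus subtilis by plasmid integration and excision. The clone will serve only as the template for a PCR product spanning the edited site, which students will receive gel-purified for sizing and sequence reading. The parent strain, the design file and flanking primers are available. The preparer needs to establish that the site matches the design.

A deletion made this way can leave a copy of the gene elsewhere in the genome, although the evidence is only a passing observation in one B. subtilis strain. When a clone is to be used as a knockout, that calls for a test for the gene itself, starting with PCR inside the deleted sequence. Here the only thing used is a fragment from the native locus. A copy elsewhere would not change that fragment, so the ordinary checks are sufficient.

1. Streak each candidate to single colonies and prepare DNA from one well-separated colony. This reduces the chance of carrying over parental cells, which could add a second band.
2. Calculate the expected product sizes from the design file. The edited product should equal the parental product minus the deleted length, plus any bases added at the join.
3. Run PCR with primers in the chromosome outside both homology arms. This placement ties the product to the native locus, whereas primers within the arms could also amplify the deletion plasmid.
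4. Include parental DNA and a no-template reaction. The first shows the unedited size, and the second reveals contaminated reagents.
5. Separate the products on a gel and choose a candidate with a single band of the edited size. Excision can also restore the original allele, so pass over candidates with the parental band.
6. Purify the band and sequence across the junction from both directions. A gel cannot reveal an error of a few bases, and the students will be comparing their reads with the design.
7. Record the result as a verified edit at the native locus, together with the intended use. This tells later readers exactly what was established.

If the size and sequence match the design, release the fragment for the practical without further testing.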